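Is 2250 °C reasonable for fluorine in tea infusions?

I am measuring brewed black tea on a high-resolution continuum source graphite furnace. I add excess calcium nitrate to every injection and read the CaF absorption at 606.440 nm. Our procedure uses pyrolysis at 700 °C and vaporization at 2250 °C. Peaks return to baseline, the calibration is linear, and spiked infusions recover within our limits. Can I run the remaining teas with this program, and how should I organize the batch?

Best answer: Yes, keep your program.

High vaporization temperatures are a problem when fluorine is measured as GaF in samples containing calcium or phosphate. GaF already forms well at around 1300 °C. Going hotter lets calcium take some of the fluorine, probably as CaF, and strengthens a phosphate spectrum that overlaps the GaF line at 211.248 nm.

You are reading CaF itself at 606.440 nm. Calcium combining with fluorine is the source of your signal, and that needs a much hotter furnace. Dropping to 1300 °C would throw away most or all of it. Your peak shapes and spike recoveries give no reason to change anything, so run an ordinary batch.

1. Brew every tea with the same leaf mass, water volume, temperature and time. Take the brewing water through the procedure as a blank, since it may contain fluoride.

2. Filter the infusions into plastic tubes and dilute them into your established linear range.

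3. Add the same excess of calcium to every blank, standard and sample, so that the molecule forms under equal conditions.

4. Calibrate with aqueous fluoride standards, using 700 °C for pyrolysis and 2250 °C for vaporization. Verify the line with an independent standard.

5. Measure the integrated absorbance of each infusion in triplicate. Repeat a blank and a check standard about every ten samples to catch carryover and drift as the tube ages.

6. Include a spiked infusion for each kind of tea as routine quality control. If one falls outside your limits, dilute it further or use standard addition.

7. Calculate the infusion concentration as (sample absorbance − blank absorbance)/slope × dilution factor, with the blank diluted like the sample. For fluorine released in mg/kg of leaf, multiply the concentration in mg/L by the infusion volume in liters and divide by the leaf mass in kilograms.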